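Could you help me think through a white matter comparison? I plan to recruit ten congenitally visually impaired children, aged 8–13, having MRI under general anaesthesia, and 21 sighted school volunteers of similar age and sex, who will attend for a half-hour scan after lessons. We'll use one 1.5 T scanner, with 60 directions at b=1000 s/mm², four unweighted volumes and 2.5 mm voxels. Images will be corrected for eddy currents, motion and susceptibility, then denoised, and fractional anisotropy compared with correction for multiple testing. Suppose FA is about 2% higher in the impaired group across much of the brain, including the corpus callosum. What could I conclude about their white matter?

Consider what each child experiences. A visually impaired child is anaesthetised, transferred to the scanner and lies almost motionless throughout. A sighted child arrives after lessons and lies awake in a noisy tube, swallowing, fidgeting and growing restless through 64 diffusion volumes. Visual status therefore coincides completely with scanning state.

For a water molecule in a callosal axon, diffusion during encoding covers roughly ten micrometres. A head movement at that moment can cause signal loss, while movement between volumes mixes neighbouring tissues. Correction repairs much of this, but residual artefact and blurring commonly lower FA in coherent tracts, including the corpus callosum. A 2% difference is only about 0.01 at an FA of 0.5, well within the plausible effect of residual motion, and the expected direction is higher FA in the anaesthetised group.

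Anaesthesia also changes that molecule's surroundings through blood flow, carbon dioxide and slight cooling. These probably matter less, because FA is largely insensitive to uniform changes in diffusivity, although a small contribution is possible.

The result would therefore not establish any difference in white matter structure. Its likeliest explanation is greater movement in the awake controls, especially since congenital visual impairment would be expected to lower FA in the visual pathways, a deficit this bias could partly hide. Comparing displacement and outlier slices, and repeating the analysis with the stillest controls, would help, but statistical adjustment cannot separate groups whose motion barely overlaps. A sound comparison needs sighted children with normal clinical scans under similar anaesthesia, or both groups scanned awake with matched motion.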